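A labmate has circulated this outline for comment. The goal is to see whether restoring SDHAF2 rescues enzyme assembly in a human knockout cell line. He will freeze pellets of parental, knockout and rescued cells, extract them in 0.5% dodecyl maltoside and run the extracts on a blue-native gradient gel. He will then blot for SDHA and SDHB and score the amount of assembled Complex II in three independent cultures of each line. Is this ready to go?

Yes, it is. The preparation resembles one in which an assembly blot can mislead. When frozen mammalian material is extracted with dodecyl maltoside, blue-native PAGE sometimes shows part of ATP synthase as a separate F1 band, probably because Coomassie dislodges it from Fo. Someone diagnosing a Complex V defect from that band should first run the same extract by clear-native PAGE as well and compare the ATP5A blots.

This outline, though, scores Complex II with antibodies to its own subunits. Whether ATP synthase stays whole in these lanes has no bearing on that readout, and blue-native PAGE is an established way to immunoblot Complexes I–IV. An additional gel to investigate F1 would use up extract without helping to answer the rescue question.

Ordinary care is enough. He should keep the detergent-to-protein ratio constant, load equal amounts, include a loading control and keep exposures within the linear range. With all three lines on each gel, he can go ahead with blue-native PAGE and judge rescue by how far assembled Complex II returns towards the parental level.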